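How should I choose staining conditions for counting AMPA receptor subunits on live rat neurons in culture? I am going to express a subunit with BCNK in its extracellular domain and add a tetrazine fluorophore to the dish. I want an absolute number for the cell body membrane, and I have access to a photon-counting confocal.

Most people would add dye until the signal flattens, but flattening needn't mean completion. For an IL-4 receptor site on HEK293T cells, labeling nearly stalls after 1-2 minutes, with around 20% tagged (1.6 µM, five minutes, ice). Longer, warmer or stronger staining gives dwindling benefit, and concentrated dye can damage cells.

Not every lab sees this, so check your neurons. Fuse eGFP to the cytoplasmic side. Get per-molecule brightness for eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy, and turn membrane signals into molecule numbers. Multiply the dye-to-eGFP ratio by 0.8 for dark eGFP, then divide your counts by the result.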